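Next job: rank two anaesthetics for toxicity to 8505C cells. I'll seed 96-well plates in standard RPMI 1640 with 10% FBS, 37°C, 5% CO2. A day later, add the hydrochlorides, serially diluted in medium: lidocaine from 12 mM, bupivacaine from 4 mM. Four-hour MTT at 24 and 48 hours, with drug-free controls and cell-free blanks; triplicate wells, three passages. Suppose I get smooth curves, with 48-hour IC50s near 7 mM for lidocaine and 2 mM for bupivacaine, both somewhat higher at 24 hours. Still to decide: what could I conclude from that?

MTT reports the total reducing activity in a well, which depends on both cell number and metabolism per cell. Local anaesthetics at millimolar concentrations can impair mitochondria, bupivacaine especially, so the signal could fall through metabolic suppression or slower division even if no cells died. This limits the meaning of toxicity, but reversing the ranking would require a more than threefold differential distortion, and bupivacaine's greater lipophilicity makes greater potency entirely plausible.

The hydrochlorides also add acid and solute. With a pKa near 7.9, however, only about a quarter of the lidocaine releases its proton at culture pH. At 7 mM, that is under 2 mM acid against roughly 24 mM bicarbonate, giving a shift below 0.1 pH unit after equilibration. The added osmolality, roughly 14 mOsm/kg, is likewise too small to halve the signal.

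Bupivacaine may approach its solubility limit at the highest doses, so those wells deserve inspection for crystals. Precipitation would lower the dissolved concentration and tend to understate its potency, leaving the order intact.

The supported conclusion is that both drugs reduce the metabolic viability of 8505C cultures in a concentration-dependent way, with bupivacaine roughly 3.5 times as potent on a nominal molar basis at 48 hours. The lower IC50s at 48 hours indicate an effect that grows relative to controls, which either continued killing or sustained growth arrest could produce. Claiming cell death would need cell counts with a membrane-integrity stain, and the data do not establish cancer selectivity or relative clinical safety.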